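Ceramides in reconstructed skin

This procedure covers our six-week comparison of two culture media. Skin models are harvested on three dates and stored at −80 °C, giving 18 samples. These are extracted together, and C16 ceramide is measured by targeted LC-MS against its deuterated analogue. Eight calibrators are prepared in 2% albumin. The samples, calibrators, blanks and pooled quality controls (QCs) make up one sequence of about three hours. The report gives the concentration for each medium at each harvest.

Use one calibration curve for the whole set. When injections extend over several plates, days or instruments, the ratio of a sphingolipid's response to that of its deuterated standard can drift, and samples need a curve injected near them. Here the six weeks belong to the culture experiment. The measurement takes three hours, so every sample already has a nearby curve.

1. Randomise the injection order across media and harvest dates. This keeps the comparison independent of position in the sequence.
2. Inject a blank, the eight calibrators and another blank, followed by the samples. The blanks reveal background and carryover from the highest standard.
3. Place pooled QCs at the start, middle and end of the samples. Because they contain identical material, they provide the routine check on repeatability.
4. Divide each ceramide peak area by its internal standard area to obtain R. This compensates for differences in recovery, injection volume and ionisation.
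5. Fit R = a + bC to the calibrators, where C is concentration, with 1/C weighting. The weighting keeps the high standards from dominating the fit.
6. For this exploratory work, accept the curve if r² exceeds 0.99 and at least six standards read within 25% of nominal. Both checks matter, since a high r² can hide poor accuracy at the low end.
7. Calculate C = (R − a)/b for every sample and QC. Subtracting the intercept is appropriate because the calibrator matrix is free of analyte.
8. Confirm that the QCs agree, with no trend and a coefficient of variation within 25%. A failure needs investigating before any results are released.
9. Apply any dilution factors and report the concentrations by medium and harvest. All samples share one calibration in one short session, so they can be compared directly without extra curves or a time correction.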